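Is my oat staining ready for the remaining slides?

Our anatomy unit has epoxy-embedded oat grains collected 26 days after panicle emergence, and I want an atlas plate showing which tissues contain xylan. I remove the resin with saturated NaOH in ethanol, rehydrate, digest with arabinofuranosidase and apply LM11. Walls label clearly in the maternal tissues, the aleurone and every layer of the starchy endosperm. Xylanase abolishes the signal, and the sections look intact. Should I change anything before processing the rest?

You can carry on with the procedure you have.

The time to worry is when oat sections have received only arabinofuranosidase and show an empty band three or four cells deep under the aleurone. That band holds xylan which LM11 cannot reach, probably because of acetyl esters, and it calls for urea swelling and an alkali treatment before anyone interprets it.

Your resin removal already exposes the tissue to strong alkali, which cleaves those esters. Consistent with that, you have labeling right across the endosperm and in the maternal tissues. There is no blank region to explain, and a further NaOH incubation would add a risk of losing sections without changing which tissues you score as positive.

For the remaining slides, work as follows:

1. Remove the epoxy with the same reagent and timing, then rinse in ethanol and rehydrate.
2. Wash in PBS until the pH is neutral, so that carryover cannot harm the enzyme or antibody.
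3. Run your established arabinofuranosidase digestion in its usual buffer, and rinse.
4. Cover the tissue with 1% BSA in PBS for 30 minutes to limit background.
5. Leave it in LM11, made up in blocking solution, for a minimum of one hour at room temperature followed by a night at 4 °C.
6. Wash, apply your secondary antibody, wash once more and mount.
7. Keep the xylanase control in the batch, and add a slide on which the antibody has first been absorbed with wheat arabinoxylan. Neither should show wall labeling.
8. Record samples and controls at the same exposure, checking several grains before selecting a representative one.

The plate can then state that xylan is detected throughout the endosperm and in the maternal tissues. Include the resin removal in your methods so that others can reproduce the result, and keep the caption to location, since brighter walls do not necessarily contain more xylan.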